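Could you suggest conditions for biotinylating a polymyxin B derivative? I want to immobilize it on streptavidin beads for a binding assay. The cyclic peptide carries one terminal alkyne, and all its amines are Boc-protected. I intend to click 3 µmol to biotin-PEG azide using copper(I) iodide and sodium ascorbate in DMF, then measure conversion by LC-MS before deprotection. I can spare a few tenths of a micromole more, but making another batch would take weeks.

I would add one thing to your reagent list, which is 2,2′-bipyridine. Masking the amines feels as though it should guarantee a working copper catalyst, yet it doesn't. Boc-protected propargyl caspofungin, another cyclic lipopeptide, can fail entirely to couple with fluorescein azide when no ligand is present, whereas bipyridine brings it to a good yield. The evidence covers that pair, at a few micromoles with copper(I) iodide in DMF. Your peptide and azide lie outside it, so the following is a first choice that you will verify as you go.

Take your 3 µmol of alkyne and 6 µmol of biotin azide, and plan on 375 µL of DMF in total, which puts the peptide at 8 mM. Add 0.6 µmol of copper(I) iodide, 0.6 µmol of bipyridine and 1.2 µmol of sodium ascorbate. Those last three amounts are my best estimate, as the exact loadings haven't been pinned down.

Next, make a miniature copy with 0.2 µmol of your spare peptide in 25 µL. Scale every reagent in proportion, but leave out the bipyridine. Labs do not all see the same effect from this ligand, and the copy tells you about your own compound at very little cost.

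Stir the two side by side for four hours at room temperature. It isn't clear that warming is necessary, but if you prefer two hours at 60°C, warm both. Then inject equally diluted samples and compare the biotinylated product with the leftover alkyne in each. Search for the mass with the Boc groups still attached.

More product in the main reaction is a good reason to keep the ligand, though it won't show that polymyxin was trapping copper. Commit your 3 µmol to the mixture containing bipyridine, and move on to purification and deprotection when the triazole is confirmed.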